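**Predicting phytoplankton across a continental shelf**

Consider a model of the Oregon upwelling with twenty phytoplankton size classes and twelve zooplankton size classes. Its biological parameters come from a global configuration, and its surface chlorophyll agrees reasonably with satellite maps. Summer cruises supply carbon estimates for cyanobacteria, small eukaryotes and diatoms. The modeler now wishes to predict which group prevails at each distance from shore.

Upwelling alone does not guarantee modeled diatoms. If all grazers share one low-prey refuge, tiny cells can dominate inshore and diatoms can rank last despite realistic chlorophyll, probably because the best nutrient competitors are overprotected.

Before other tuning, assign each grazer a feeding threshold T = 0.012·V^0.27 mmol C/m³, where V is its volume in µm³. Calculate feeding from max(F − T, 0), where F is its summed, preference-weighted prey. Small grazers then crop small cells while diatoms accumulate. This scaling awaits experimental confirmation, so compare group biomass with the cruise data.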